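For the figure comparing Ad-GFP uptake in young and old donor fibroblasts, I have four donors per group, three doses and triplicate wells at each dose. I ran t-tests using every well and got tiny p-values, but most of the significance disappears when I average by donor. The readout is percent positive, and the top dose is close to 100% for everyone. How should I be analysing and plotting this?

Averaging by donor is right. Your sample size is four per group, and treating wells as independent makes the p-values misleadingly small.

- Average the triplicates to get one value per donor per dose.
- Logit-transform those proportions, since percentages compress near the ceiling. If any are exactly 0 or 100%, apply a small, consistent adjustment first.
- Fit age, dose and their interaction, with donor as a random effect. Two-way repeated-measures ANOVA does essentially the same job with complete data.
- Report the age difference with its 95% confidence interval, and use Holm correction for any comparisons at individual doses.

Plot untransformed percent positive against dose, on a log axis if appropriate, with a thin line per donor, coloured by age, and group means overlaid. State in the legend that each point averages three wells.

Keep the top dose in the figure, but note that it is saturated and says little about age. Saturation can also create an apparent interaction. Median GFP intensity may still be informative there if you have it. Label the readout as transduction, since GFP reflects expression as well as uptake.

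If the intervals are wide, the result is inconclusive. More donors, at doses giving roughly 20 to 70% positive, will help much more than extra wells.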